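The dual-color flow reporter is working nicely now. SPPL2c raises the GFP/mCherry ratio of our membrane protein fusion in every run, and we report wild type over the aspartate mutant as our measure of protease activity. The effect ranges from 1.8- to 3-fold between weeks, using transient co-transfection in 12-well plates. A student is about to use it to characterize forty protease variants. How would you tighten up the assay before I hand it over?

First check that the ratio reports cleavage. SPPL2c can raise a protein's level by binding and protecting it, and mutating either catalytic aspartate can remove that too, so your student could end up ranking binding. Test a PAL-motif mutant, which keeps both aspartates, confirming normal expression and localization but no cleavage of a known substrate such as RAMP4-2. Compare reporter binding by co-immunoprecipitation. If the PAL mutant still raises the ratio, rebuild the reporter around a known substrate. If both mutants lose the effect but still bind, proteolysis is likely. If both lose binding too, the question stays open.

Next, score every variant against wild type and the aspartate mutant on its own plate. Calculate GFP/mCherry per cell, take the median of the log ratios, and scale so that the mutant is 0% and wild type is 100%. A 1.8- to 3-fold spread is unsurprising for transient transfection, and this should absorb much of it. Include empty vector too, since an inactive protease can bind substrate and shift your baseline.

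Before the handover, titrate wild-type DNA over about a 16-fold range, holding reporter and total DNA constant. Choose a dose below saturation, because excess enzyme makes partly defective variants look normal. Measure protease expression as well, ideally by staining a validated epitope tag in a far-red channel, so you can compare variants at matched levels. An IRES-driven BFP is easier and controls for delivery, but you would still need blots to spot unstable variants.

Then fix the routine in writing: seeding density, passage range, DNA preparation method, harvest time and cytometer settings. Use one large reporter prep and a master mix, and sequence every plasmid. Run single-color controls, and collect around 10,000 live, transfected singlets within a fixed expression window for the reference fluorophore. Beads will reveal instrument drift.

Run each variant in duplicate in three independent transfections, shuffling positions and batches. With three controls in duplicate, a 12-well plate holds only three variants, so I'd validate a 24-well format, which holds nine and covers the set in five plates. Set acceptance rules beforehand, for example a wild-type effect of at least 1.7-fold and duplicates within 10%.

Have the student start with the controls and a quarter dose of wild type on three separate days, which shows whether they can resolve partial activity. Finally, confirm interesting variants with a fresh DNA prep and a blot for cleavage of a known substrate, since the ratio reports steady-state reporter levels and is at best a proxy for catalytic rate.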